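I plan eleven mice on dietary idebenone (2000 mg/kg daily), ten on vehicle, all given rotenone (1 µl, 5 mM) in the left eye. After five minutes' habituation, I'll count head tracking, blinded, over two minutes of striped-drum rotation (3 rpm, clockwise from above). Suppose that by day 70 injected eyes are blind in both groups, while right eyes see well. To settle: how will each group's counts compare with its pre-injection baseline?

The prediction depends on which eye the drum tests. In mice, head tracking is driven mainly by motion passing from temporal to nasal across each eye's field. With the drum turning clockwise as seen from above, stripes on the animal's left travel from behind towards its nose, while those on its right travel from its nose backwards. This holds whichever way the mouse faces. Clockwise rotation therefore tests the left eye, which is the injected one.

One concern is that the healthy right eye could sustain tracking and conceal the blindness. It sees the stripes, but in the direction that drives the reflex poorly. To preserve even half the baseline count, it would need to supply a large response to its non-preferred direction. A few residual responses, or spontaneous head movements scored as tracking, are much more likely.

Another is that dietary idebenone reaches the right eye too, and might raise counts in a way that resembles recovery on the left. A modest improvement in an already healthy eye would not be enough, however. The drug would have to change the directional preference of the reflex, and there is no good reason to expect that from its action as an electron carrier and antioxidant.

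At day 70, counts in both the eleven idebenone mice and the ten vehicle mice should therefore be far below their pre-injection baselines, close to zero or the background scoring rate, with no meaningful difference between groups. The planned direction is the correct one for detecting left-eye blindness. Anticlockwise rotation, if added, should give roughly normal tracking and confirm that the animals can still perform the task.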